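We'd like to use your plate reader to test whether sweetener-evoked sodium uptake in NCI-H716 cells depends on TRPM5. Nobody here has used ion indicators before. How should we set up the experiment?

I'd compare sweetener responses after TRPM5 or non-targeting siRNA, using the sodium indicator ING-2 AM. Verify knockdown by qPCR.

1. Seed 100,000 cells per well in Matrigel-coated, black, clear-bottom 96-well plates two days ahead.
2. Load 5 µM dye with 0.02% Pluronic F-127 in HEPES-buffered saline for an hour at 37°C, then wash gently.
3. For supporting evidence, preincubate for 15 minutes with vehicle or the TRPM5 inhibitor triphenylphosphine oxide (TPPO, 10 to 100 µM).
4. Bottom-read near 515 nm excitation and 550 nm emission. Record two minutes of baseline, add sucralose (1 to 20 mM), and follow for ten minutes, normalising to baseline.
5. Include buffer, TPPO-only, osmolarity-matched mannitol and sodium-free (NMDG) controls.

First, check detection with 5 µM gramicidin. If only gramicidin works, try 100 µM ouabain to limit sodium extrusion.

High-dose TPPO can itself raise the sodium signal, masking inhibition. Your cells and doses may differ, so titrate it alone and choose a dose that leaves the raw baseline unchanged. If none does, rely on knockdown.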